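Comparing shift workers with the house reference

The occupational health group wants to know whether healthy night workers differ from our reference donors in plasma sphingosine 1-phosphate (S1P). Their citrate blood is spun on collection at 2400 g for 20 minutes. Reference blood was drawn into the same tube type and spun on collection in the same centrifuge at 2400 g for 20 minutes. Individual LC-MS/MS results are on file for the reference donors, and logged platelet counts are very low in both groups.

A reference may need converting when preparations differ. In citrate blood, a 10-minute spin at 1000–2000 g can remove most platelet S1P, while 20 minutes at 2000 g or more can nudge the concentration up, perhaps through pressure on red cells. The moderate spin should be expected to read lower only with platelet removal confirmed, since labs differ in this for unknown reasons.

These two groups share one preparation and have similarly low counts. There is no protocol difference to correct, so use the reference directly.

1. Keep processing at the established setting and logging counts. Any small contribution from the spin then applies to both groups.

2. Extract with methanol, using co-eluting deuterated S1P and calibrators in fatty-acid-free albumin. The internal standard tracks ion suppression, and the albumin avoids the low response that standards in pure methanol can give.

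3. Follow the reference's convention for the nominal 10% citrate dilution. Correcting only one group would create a false difference.

4. Reject clotted specimens as usual, because clotting can roughly double the concentration.

5. If apolipoprotein M is available, calculate its Spearman correlation with S1P as a routine quality check. About 0.6 is typical of healthy people, whereas high S1P that correlates poorly warrants a review of specimen handling.

6. Compare the groups' natural-log concentrations with Welch's t-test, which allows unequal variances. Report exp(mean log in workers − mean log in reference donors), and exponentiate the confidence limits too. This gives the ratio of geometric means. Apply no spin multiplier, as it would introduce bias.

7. State the shared settings and platelet counts in the report so that others can judge comparability. Findings on spin effects vary from lab to lab, so anyone later adopting different settings should check them with divided fresh samples. The present comparison can go ahead without that work.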